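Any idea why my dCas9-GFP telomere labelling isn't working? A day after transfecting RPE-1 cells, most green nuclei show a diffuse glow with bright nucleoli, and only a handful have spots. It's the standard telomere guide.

Most likely you have too much dCas9-GFP for the available guide, since unloaded dCas9 collects in nucleoli and the excess hides the spots.

1. Cut the dCas9 plasmid five- to tenfold and keep the guide plasmid in excess. If your spotted nuclei are the dimmer ones, that supports this diagnosis.
2. Check that the guide has the optimized F+E scaffold, as the original labels poorly even with the right spacer.
3. Image at 48 to 72 hours, taking z-stacks with a 60x or 100x oil objective, because RPE-1 telomeres are fairly short and faint.

U2OS cells, with their long telomeres, make a good positive control. If RPE-1 labelling stays patchy, make a lentiviral dCas9-GFP line, sort for dim cells and then transduce the guide.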